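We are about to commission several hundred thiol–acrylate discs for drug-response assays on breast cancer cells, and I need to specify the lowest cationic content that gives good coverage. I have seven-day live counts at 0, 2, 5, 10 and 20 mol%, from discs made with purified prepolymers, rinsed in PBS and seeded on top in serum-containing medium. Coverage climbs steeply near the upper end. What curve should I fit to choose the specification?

Hold off on fitting, because the steep rise may reflect how the discs were cleaned. Cured gels probably retain unbound polymer or solvent that hinders attachment, and high charge compensates. Low-charge gels can improve severalfold or more with further purification, so your true minimum could be zero.

1. Divide all five formulations into rinse-only, ethanol-only and dialyzed groups. Stagger casting so that they share a seeding day, and plan at least three biological replicates.
2. Dialyze the last group's cured discs against a large excess of water for several days, changing it daily. This is the essential step. The minimum time is unknown, so include longer durations until neutral-gel counts plateau.
3. Place the dialyzed and ethanol-only discs in 70% ethanol for one hour. The ethanol-only group reveals whether disinfection itself helps.
4. Wash all discs three times in sterile PBS, then hold them in medium for one hour at 37°C.
5. Seed them alongside tissue culture plastic. Count after a few hours to assess attachment. On days 3 and 7, measure live density, spread area and circularity, which is 4π × area/perimeter².
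6. Within each treatment, divide the density at each charge by the neutral density. Test the charge-by-purification interaction by two-way ANOVA on biological replicates. Ratios that approach one because neutral discs improve mean that coverage does not require charge.
7. Remeasure stiffness and swelling in PBS, since ester crosslinks can hydrolyze during soaking.
8. Choose the lowest content that gives acceptable coverage and shape on dialyzed discs, bearing in mind that weakly charged gels can carry plentiful but rounded cells. Fit a curve only if a trend remains, and write the cleaning procedure into the order.

The evidence for this effect is limited to one cell line and polymer system, and no responsible residue has been identified. Let your own comparison set the specification.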